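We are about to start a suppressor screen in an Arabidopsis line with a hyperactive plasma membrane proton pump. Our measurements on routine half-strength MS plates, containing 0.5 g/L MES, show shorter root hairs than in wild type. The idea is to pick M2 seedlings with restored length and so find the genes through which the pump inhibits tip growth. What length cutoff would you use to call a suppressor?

Before choosing a cutoff, check that the short hairs survive stronger buffering. At 0.5 g/L MES, hyperactive roots can acidify the agar enough to shorten their own hairs. Your screen could therefore collect plants that release less acid or tolerate it better, while the inhibitory pathway you want may not exist.

Sow the parent line and wild type on routine plates and on plates with 10 mM MES, which is 1.95 g/L anhydrous. Bring both to pH 5.7 with KOH, preferably with potassium matched. At three days, measure several hundred hairs per group. Using plates as replicates, test whether parent minus wild-type length changes between media.

If the deficit closes or reverses, it points to external acidity, and you should rethink the screen's purpose. If it persists, check that the stronger plates really hold their pH, since 10 mM is not an established optimum. Only then set a cutoff from the parent's length distribution on that medium, and retest each candidate's progeny at both buffer strengths.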